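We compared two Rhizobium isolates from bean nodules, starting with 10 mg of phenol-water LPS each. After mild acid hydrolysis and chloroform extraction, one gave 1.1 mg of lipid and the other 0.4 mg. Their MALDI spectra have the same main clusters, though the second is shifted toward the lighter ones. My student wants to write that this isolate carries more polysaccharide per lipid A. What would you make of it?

I wouldn't write that yet. Your student could be right, but recovering 11% versus 4% by weight, apparently from one preparation each, does not establish it. I would first consider three other explanations.

1. The starting materials may differ in purity. Phenol-water extracts of rhizobia can carry capsular polysaccharide, glucans and nucleic acids. Check absorbance at 260 nm and treat with nucleases if needed. Free polysaccharides will escape that check, but hydrophobic interaction chromatography can remove them.
2. Recovery or weighing may account for the gap. It is only 0.7 mg, and lipid A readily collects at the interface, while phospholipids can inflate the higher yield. Re-extract the aqueous phase and interface twice, dry to constant weight and compare the extracts by TLC.
3. Hydrolysis may have been incomplete in the second sample. Related isolates can cleave at different rates, and MALDI barely detects the intact LPS left behind. Look for surviving LPS on a gel beside an equal amount of untreated material. If it is present, reheat portions of the residue at 100 °C in 1% acetic acid, then 2% and 4% if needed, sampling hourly for about 4 hours. Use the mildest conditions that remove the LPS bands. If you escalate, confirm the spectrum by a second hydrolysis method on an independent preparation, and give isolate 1 the stronger treatment as a control for acid damage.

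The lighter clusters could reflect fewer or shorter acyl chains, degradation during hydrolysis, or an unrepresentative fraction released by partial cleavage. Even losing the very long acyl chain typical of rhizobia removes only about a fifth of the mass, far too little to explain a nearly threefold difference. These spectra also say nothing about polysaccharide length.

The quickest useful check is a dilution series of both intact preparations on a silver-stained gel. Slower-running smooth LPS, or more smooth relative to rough LPS, would support your student's idea, although staining varies with the O-antigen. To make the claim, measure sugars relative to 3-hydroxy fatty acids by GC in purified LPS, ideally from three independent cultures each. That ratio avoids relying on lipid A recovery.

For now, your student could write: “Mild acid hydrolysis yielded less chloroform-soluble material from isolate 2 than from isolate 1 (4% versus 11% of starting mass). Both showed the same main MALDI clusters, with lighter species relatively more prominent in isolate 2.”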